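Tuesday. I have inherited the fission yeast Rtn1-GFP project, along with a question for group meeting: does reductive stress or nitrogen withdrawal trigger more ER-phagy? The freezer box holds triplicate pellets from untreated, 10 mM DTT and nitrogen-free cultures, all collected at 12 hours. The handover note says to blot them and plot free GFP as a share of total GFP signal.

That share depends on working vacuolar proteases, and DTT can inhibit them. A faint band could hide plenty of delivered ER, even enough to flip the order. Support for an actual flip is slim, so I need my own protease-independent measurement.

I'll repeat the three conditions for 12 hours in fusion-defective fsc1Δ, fix with 1% glutaraldehyde and 4% potassium permanganate, and request thin-section EM. My score will be autophagosomes containing a membrane ring, per cell, from over 50 consistently selected cells per condition.

Those rings only look like ER, so I'll include fsc1Δ yep1Δ. Its selectivity is disputed, and I'll trust their disappearance only if ordinary autophagosomes remain under that treatment.

I also want delivery in fusion-competent cells, with Cpy1-mCherry marking vacuoles. I'll take background-corrected vacuolar GFP over whole-cell GFP, less the untreated ratio, remembering that this is pH-sensitive and unvalidated.

Capture and delivery will set the order. The pellets can tell me about processing, but if DTT cleaves less and the microscopy isn't ready, my slide will say "ranking unresolved."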